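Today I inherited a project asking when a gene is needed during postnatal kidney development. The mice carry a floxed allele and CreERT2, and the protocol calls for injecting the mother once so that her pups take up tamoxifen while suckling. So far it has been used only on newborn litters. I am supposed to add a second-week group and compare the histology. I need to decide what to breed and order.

My comparison only works if both groups lose the gene to a similar extent. I am tempted to estimate the older pups' exposure from weight and milk intake, but that can overstate measured deletion by an order of magnitude. With Pkd1, second-week induction can leave only about one allele in a hundred measurably deleted. That rests on limited evidence, so I will pilot my own locus on each intended day.

I need Cre-positive flox/+ pups from several litters, plus uninduced and day 2 controls. For droplet digital PCR, I will order one probe between the loxP sites and another outside them. Calling their ratio R, and the wild-type ratio R0, I get percent deletion from 200 × (1 − R/R0).

That will not be enough alone. Ordinary scatter can amount to five percentage points, and the excised piece may linger as a circle that I would count as undeleted. I therefore also need a calibrated recombined-junction assay at every age, with enough wells for 100 positives at 1% or lower.

If deletion proves unequal, I cannot put milder histology down to maturity.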